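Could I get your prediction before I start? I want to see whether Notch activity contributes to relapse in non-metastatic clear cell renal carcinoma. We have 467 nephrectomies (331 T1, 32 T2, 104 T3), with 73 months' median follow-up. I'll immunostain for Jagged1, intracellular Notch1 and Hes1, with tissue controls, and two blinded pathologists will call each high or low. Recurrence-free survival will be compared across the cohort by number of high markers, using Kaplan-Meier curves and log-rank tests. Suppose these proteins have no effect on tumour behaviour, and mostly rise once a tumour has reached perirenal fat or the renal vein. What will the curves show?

Kaplan-Meier curves describe how quickly each group relapses, and the log-rank test asks whether those rates differ. Neither accounts for anything else that differs between the groups. So who ends up with several high markers? Invasion of perirenal fat or the renal vein makes a tumour T3, so your high-count groups will be enriched for the 104 T3 cases, while the low-count groups will be mostly T1. T3 tumours relapse several times as often, and 73 months is long enough to see that.

I therefore expect the curves to separate, with worse recurrence-free survival as the count rises and probably a significant log-rank test, even though the proteins do nothing. Blinding and tissue controls won't prevent this, because the staining is accurate and is simply reporting stage.

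I'd compare marker counts within stage, especially among the 331 T1 tumours, and fit a Cox model including stage, grade and size. Under your assumption, the association should largely disappear. The pooled curves alone couldn't show that Notch contributes to relapse.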